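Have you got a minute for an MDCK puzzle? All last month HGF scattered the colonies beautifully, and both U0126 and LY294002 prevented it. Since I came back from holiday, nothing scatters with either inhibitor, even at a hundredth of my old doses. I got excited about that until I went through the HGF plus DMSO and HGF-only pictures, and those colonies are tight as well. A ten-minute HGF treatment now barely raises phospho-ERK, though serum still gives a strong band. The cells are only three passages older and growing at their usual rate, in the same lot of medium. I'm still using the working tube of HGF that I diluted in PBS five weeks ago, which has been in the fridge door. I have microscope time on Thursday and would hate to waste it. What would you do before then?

Your HGF has most likely died. Dilute HGF in plain PBS sticks to plastic and loses activity over weeks in the fridge, and the strong serum response shows that the ERK pathway and your blot are fine. The low-dose inhibitor results tell you nothing yet, because there was no scattering to block.

Thaw an untouched aliquot or order a new vial today. Reconstitute as the datasheet directs, with 0.1% BSA as carrier, and freeze single-use aliquots in low-binding tubes at minus 80, ideally at 10 µg/ml or more.

Then repeat the ten-minute phospho-ERK test on starved cells, comparing no treatment, old HGF, fresh HGF and serum. Alongside it, treat small, sparse colonies overnight with each HGF at your usual dose, typically 10 to 50 ng/ml. If only the fresh one works, bin the old tube. If a frozen aliquot also fails, try a new vial, and if that fails too, thaw earlier cells and check Met levels. Starting those cells now is cheap insurance.

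For Thursday, seed a day or two ahead and include untreated, HGF plus DMSO, and both inhibitors at your original doses, with lower doses in any spare wells. If nothing has scattered by Wednesday, try to swap the slot.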